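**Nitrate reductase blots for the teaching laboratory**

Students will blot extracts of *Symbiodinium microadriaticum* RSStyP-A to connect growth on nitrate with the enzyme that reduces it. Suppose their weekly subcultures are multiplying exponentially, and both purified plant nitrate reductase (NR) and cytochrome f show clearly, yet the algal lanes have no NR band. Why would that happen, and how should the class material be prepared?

Faint or missing bands are normal for this strain in routine culture, and do not show that assimilation has stopped. Two explanations remain untested: growth may need less enzyme than a blot detects, or NR may be switched off as ageing medium loses nitrate or gains ammonium. The following preparation gives a repeatable band.

1. Put cells in nitrogen-free f/2 four days before harvest, because the proven procedure starts from starved cells.
2. Feed them 500 μM nitrate alone, because substituting ammonium for half of it largely prevents induction in the related *Breviolum minutum*.
3. Provide 150 μmol photons per square metre per second, because that species responds more weakly in the dark.
4. Sample from the nitrate medium at three and six hours, when the band near 110 kDa is present.
5. Retain both controls, so that students can recognise a real technical failure.

Tell the class that these extracts represent refed cells, whose NR content differs from that of ordinary stocks, and issue one to every bench.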